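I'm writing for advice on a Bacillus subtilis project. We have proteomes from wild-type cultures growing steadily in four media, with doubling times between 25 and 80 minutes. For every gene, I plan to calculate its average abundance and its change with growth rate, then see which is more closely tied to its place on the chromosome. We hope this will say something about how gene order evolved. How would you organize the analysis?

Four conditions can give usable averages, but their slopes will be shaky even in direction. Noise shrinks correlations, so average abundance could win your comparison simply by being easier to measure.

Put your effort into finding all other steady-state, wild-type series with at least a twofold spread in growth rate. Ribosome profiling counts if synthesis is an acceptable proxy. Express everything as copy fractions with shared gene identifiers.

Fit ln(fraction) against growth rate inside each study, which keeps baseline differences between laboratories out of the slopes. Require detection in half the conditions and at least three points. For genes found in most studies, average the slopes with weights of 1/SE², where SE is each slope's standard error. Watch your own series, because four points can line up by luck and earn enormous weight. Tabulate sign agreement and each study's positional trend.

Next, at several subset sizes, sample conditions about 100 times and rebuild both measures. Plot their correlations with position against size. If the slope curve is still strengthening at the end, hold off declaring abundance the winner.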